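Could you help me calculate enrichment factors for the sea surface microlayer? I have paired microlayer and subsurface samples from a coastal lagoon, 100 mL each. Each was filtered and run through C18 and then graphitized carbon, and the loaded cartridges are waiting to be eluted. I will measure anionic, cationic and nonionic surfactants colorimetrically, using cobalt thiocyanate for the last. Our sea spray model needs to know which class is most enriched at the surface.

Your ratios depend on keeping each sample's two eluates apart. Anionics suppress cationic color, and cationics exaggerate the nonionic reading. These errors vary with composition, so they need not cancel between depths. In a pooled extract, an anionic-rich microlayer could appear depleted in cationics even when it is enriched. Your cartridges offer some protection, because anionics mostly end up on C18 and cationics on carbon.

Recover each cartridge's contents with 8 mL of acetonitrile, evaporate under nitrogen, and take up the residue in about 4 mL of ultrapure water, recording the volume. Assay all three classes in each extract, subtracting matching procedural blanks. Combine the resulting concentrations C and extract volumes V as (C₁V₁ + C₂V₂)/100 mL. Then divide each microlayer total by its subsurface partner.

Before ranking the classes, add cationic standard to replicates of every extract, and withhold cationic ratios where it recovers poorly. Flag nonionic ratios wherever an extract holds comparable cationics. Extraction can lose over half the cationics, and recoveries are thinly characterized, so measure yours with a mixed salt-water standard.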